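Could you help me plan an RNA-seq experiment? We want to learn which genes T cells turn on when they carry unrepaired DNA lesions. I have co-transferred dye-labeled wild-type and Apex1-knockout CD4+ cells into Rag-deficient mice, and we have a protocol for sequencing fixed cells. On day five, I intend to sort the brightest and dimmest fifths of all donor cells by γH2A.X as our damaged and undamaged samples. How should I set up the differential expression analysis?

Change the sort first, because those labels are likely to be reversed. Vigorously dividing wild-type T cells are rich in γH2A.X, which tracks replication and repair signaling. Apex1-deficient cells tend to be dim despite their many abasic sites, plausibly because the sites stay uncut and the cells cycle poorly or die. Your "damaged" library could consist mostly of healthy blasts.

Sort by congenic marker and division number instead. From parallel unfixed aliquots, quantify abasic sites with an aldehyde-reactive probe, and let those values define the damaged fractions. Expect the heaviest burden in knockouts that have divided more than twice. Compare their expression with that of division-matched wild-type cells, using host as a blocking factor. Measure annexin V and cleaved caspase-3 too, since increased apoptosis will affect the knockout profile.

Labs disagree about this staining pattern, so check it in a few hosts before paying for libraries. Divide knockout by wild-type γH2A.X intensity in each mouse, and see whether the value falls below one.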